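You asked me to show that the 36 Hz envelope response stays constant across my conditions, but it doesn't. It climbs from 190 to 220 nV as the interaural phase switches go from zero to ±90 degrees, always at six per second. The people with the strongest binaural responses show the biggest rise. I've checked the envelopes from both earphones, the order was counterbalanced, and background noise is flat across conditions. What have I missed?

Your 36 Hz bin also contains the sixth harmonic of the switch rate, so I shouldn't have expected it to stay constant. A binaural harmonic could add those 30 nV, especially in strong responders.

1. Check 30 and 42 Hz. Peaks growing to roughly 30 nV make overlap plausible, while flat values favor a real envelope change. Don't subtract their magnitudes as a correction, because phase matters.

2. Subtract the zero-switch waveform from each condition. A switch-locked transient would fit, though switches can also perturb the ASSR itself.

3. Retest a few strong responders at 6.4 switches per second with 10-second epochs. The rise should vanish if it's overlap. Switches will now miss the envelope minima, so smooth them and include a diotic phase-switch control.

If you can't retest, report the overlap and use your earphone measurements as evidence of matched envelopes. Measure envelope encoding from the zero-switch condition, and recording quality from nonharmonic noise bins and rejection rates. Next time, modulating at 78 or 84 Hz should give a safer check, since the harmonics are much weaker there.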